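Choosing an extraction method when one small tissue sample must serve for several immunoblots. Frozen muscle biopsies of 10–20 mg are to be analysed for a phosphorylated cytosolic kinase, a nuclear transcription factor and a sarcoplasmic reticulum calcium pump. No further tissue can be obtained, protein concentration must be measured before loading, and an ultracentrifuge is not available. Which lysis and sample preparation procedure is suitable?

Make one whole-tissue SDS lysate from each biopsy. SDS extracts cytosolic, nuclear and membrane proteins together and rapidly inactivates phosphatases, while avoiding the losses of fractionation.

Pulverise the tissue under liquid nitrogen and immediately homogenise in 15 to 20 µl per mg of 50 mM Tris pH 7.5, 2% SDS, 10% glycerol and 1 mM EDTA, with protease and phosphatase inhibitors. Keep it off ice, where SDS precipitates. Sonicate briefly to shear DNA, spin at 12,000 g for 10 minutes at room temperature, and save any pellet until the blots have worked.

Measure a 1:10 dilution by BCA before adding dye or reductant, which interfere. Expect roughly 1 to 3 mg per biopsy. Adjust to 2 µg/µl in Laemmli buffer with 50 mM DTT and store single-use aliquots at −80 °C.

Heat the kinase and transcription factor aliquots at 95 °C for five minutes and load 20 to 40 µg. For the pump, use 37 °C for 20 minutes, since SERCA aggregates on boiling, and load only 1 to 5 µg. Normalise phosphorylated to total kinase, and the others to a total protein stain.

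Sonicated RIPA lysate is preferable if you also need immunoprecipitation, but can leave some target in the pellet. Either way, rehearse on spare animal muscle first.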